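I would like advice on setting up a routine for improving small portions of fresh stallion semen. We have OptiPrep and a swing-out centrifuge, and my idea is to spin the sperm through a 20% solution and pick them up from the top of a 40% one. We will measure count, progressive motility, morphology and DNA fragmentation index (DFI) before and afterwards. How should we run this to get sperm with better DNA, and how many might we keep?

Your tube needs a 30% layer. Dead and DNA-fragmented sperm float on 40% iodixanol just as good ones do, so your proposed band would have almost the original DFI. Most good sperm are denser than 20% iodixanol but lighter than 30%, which is about 1.16 g/ml. Most damaged sperm fall between 30% and 40%. When both start in 30%, they largely move in opposite directions.

1. Mix two volumes of OptiPrep, which is 60% iodixanol, with one of isotonic buffer to make 40%. Mix one volume with two of buffer to make 20%.
2. Dilute gel-free semen 1:1 with warm extender, and reserve some for your starting measurements.
3. Combine the extended semen 1:1 with undiluted OptiPrep, bringing it to 30%.
4. Put 2 ml of 40% in a 15 ml tube. Gently add 2 ml of the semen mixture, followed by 2 ml of 20%.
5. Centrifuge for 20 minutes at 1,000 × g at room temperature.
6. Remove the band at the surface, then collect the middle band, where 20% meets 30%. Keep the pipette clear of the lowest band, which holds most of the damaged cells.
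7. Repeat your measurements on the collected sperm.

You should keep a little over half the sperm, with DFI down by roughly two-thirds and progressive motility and normal morphology each up by 10–15 percentage points. Badly fragmented samples also come down to a DFI near 5%, but return only about a fifth of their sperm.

When you need few cells from ordinary semen, a 25% top layer buys about ten more points of progressive motility, although recovery drops to just over a third. For your general routine, keep the 20% top layer, load at 30% and harvest the boundary between them.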